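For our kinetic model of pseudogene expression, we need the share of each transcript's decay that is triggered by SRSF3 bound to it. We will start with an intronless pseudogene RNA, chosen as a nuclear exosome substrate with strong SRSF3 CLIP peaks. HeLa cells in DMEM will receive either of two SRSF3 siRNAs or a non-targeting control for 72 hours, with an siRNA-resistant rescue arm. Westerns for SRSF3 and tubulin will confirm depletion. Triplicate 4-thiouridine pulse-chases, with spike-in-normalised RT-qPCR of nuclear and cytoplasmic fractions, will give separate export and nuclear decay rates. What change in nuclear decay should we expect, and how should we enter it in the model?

If bound SRSF3 recruits the exosome, depletion should slow nuclear decay. Labelled RNA also leaves the nucleus by export, which SRSF3 promotes, but your fractionated chase is designed to separate those routes, provided the fit allows for cytoplasmic decay. Spike-ins cover recovery losses, while two siRNAs and rescue make off-target effects unlikely.

The difficulty is that SRSF3 also disappears from thousands of other RNAs. Over 72 hours, their splicing, polyadenylation and export change, as does cell growth. Misprocessed and retained transcripts can flow into the same exosome pathway and compete with your pseudogene, and levels of the decay factors themselves may shift. Your RNA could therefore become more stable even if its own bound SRSF3 does nothing. Conversely, another adaptor could occupy the vacated sites and hide a real contribution.

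Your controls cannot separate these cases. Rescue reverses direct and indirect effects together, the westerns establish only depletion, and CLIP shows binding without showing its consequence. Choosing an exosome substrate makes the ambiguity worse, since it is just the kind of RNA that responds to a general loss of decay capacity.

To isolate the bound protein's contribution, you need to remove it from this RNA while leaving the cell otherwise normal. Express wild-type and binding-site mutant versions from the same genomic site, with a shared tag distinguishing them from the endogenous pseudogene and its parent, and run your chase. Confirm by CLIP-qPCR that binding is lost, and compare both versions under knockdown, where their difference should largely vanish if the mutations act through SRSF3.

Slower decay after knockdown is thus plausible, though its size is unpredictable, and entering it as the direct share risks building a cell-wide disturbance into your model. Use the mutant comparison instead: enter the mutant's nuclear decay constant as the basal term and the wild-type excess as the binding-dependent term, giving a net share of one minus the ratio of mutant to wild-type rates.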